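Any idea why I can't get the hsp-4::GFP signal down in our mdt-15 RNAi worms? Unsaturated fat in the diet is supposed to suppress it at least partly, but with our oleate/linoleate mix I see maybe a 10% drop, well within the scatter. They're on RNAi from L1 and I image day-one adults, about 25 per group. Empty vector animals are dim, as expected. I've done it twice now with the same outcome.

I'd suspect poor lipid delivery first, although even good supplementation only partly suppresses this reporter, because mdt-15 controls more than desaturation.

1. Test delivery with fat-6 RNAi alongside, whose hsp-4 induction should fall clearly with oleate. If it doesn't, pour new plates with fresh sodium salts in the agar, starting at 0.3 mM each, and store them dark. Include 0.1% Tergitol in all groups. If you instead mix lipids into the bacteria at seeding, try methyl esters alongside, since free acids, and probably their salts, can deliver poorly that way.
2. If that control responds, your knockdown may be too severe. Dilute the RNAi bacteria 1:1 and 1:3 with empty vector, supplement from L1 and image at L4 too.
3. Check your existing images for saturated pixels, which would hide a drop, and subtract background.

If nothing shifts, confirm uptake by GC. Restored unsaturated fat with persistent GFP would suggest that the remaining stress has another source.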